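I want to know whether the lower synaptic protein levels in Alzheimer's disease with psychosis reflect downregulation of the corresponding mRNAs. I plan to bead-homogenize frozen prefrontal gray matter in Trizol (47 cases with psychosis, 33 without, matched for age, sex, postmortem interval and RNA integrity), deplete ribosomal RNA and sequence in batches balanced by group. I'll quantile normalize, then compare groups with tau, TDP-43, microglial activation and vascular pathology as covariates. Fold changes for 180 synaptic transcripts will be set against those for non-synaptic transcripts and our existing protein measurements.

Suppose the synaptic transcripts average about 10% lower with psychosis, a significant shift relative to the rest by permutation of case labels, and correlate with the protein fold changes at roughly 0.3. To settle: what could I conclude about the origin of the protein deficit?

Let's follow the tissue through. Beads and Trizol release RNA from every cell, erasing which cell supplied it. Ribosomal depletion retains nuclear precursor RNA, and quantile normalization leaves us relative abundances. These steps treat both groups alike, so with matched integrity they are unlikely to create the shift, but they leave us measuring shares of a mixture.

Now suppose psychosis cases have fewer excitatory neurons, each expressing normally. Synaptic transcripts are largely neuronal, so they fall together. We need only a roughly 10% smaller neuronal share of RNA, which is quite plausible in Alzheimer's cortex. Pathology covariates don't count neurons, and permutation only establishes that the groups differ. The same loss would lower synaptic proteins and could give our 0.3 correlation, which represents just 9% shared variance.

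We can conclude that the protein deficit accompanies a modest reduction in synaptic mRNA in bulk tissue. We cannot attribute it to downregulation within neurons, or exclude synapse loss and altered protein turnover. We should estimate cell proportions using non-synaptic markers and see whether the shift survives adjustment, then check with neuron counts and per-cell in situ hybridization or single-nucleus sequencing.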